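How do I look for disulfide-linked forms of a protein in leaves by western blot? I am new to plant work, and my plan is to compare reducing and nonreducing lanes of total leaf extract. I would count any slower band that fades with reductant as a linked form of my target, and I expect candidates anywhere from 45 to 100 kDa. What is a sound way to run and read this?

Your rule can mislead you near 50 kDa, where the Rubisco large subunit (RbcL) dominates the lane. With an antipeptide antibody to Rubisco activase, Arabidopsis extracts give more signal there when reductant is left out. Nonspecific binding to RbcL is the probable cause. This is known for gelatin-blocked PVDF and fluorescent secondaries, so test your own species, antibody and detection with paired lanes.

Make one extract without reductant and divide it, adding 2.1 M 2-mercaptoethanol to half and the same volume of water to the rest. Separate them with empty lanes, blot, and superimpose the signal on a total-protein stain. Anything sitting on RbcL counts provisionally as background, whether it newly appears or just gets stronger without reductant.

If you care about that band, get a target knockout and run it unreduced beside wild type, matching RbcL amounts. If the band stays at full strength, it is off-target. If it merely dims, you may have a mixture. Go looking for partners only after it disappears in the knockout and a separate method, such as mass spectrometry, finds your target in it.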